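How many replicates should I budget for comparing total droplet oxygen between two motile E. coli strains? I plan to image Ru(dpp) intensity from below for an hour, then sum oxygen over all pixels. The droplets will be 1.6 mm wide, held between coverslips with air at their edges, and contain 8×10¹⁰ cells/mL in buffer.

Best answer: Your sum treats brightness as meaning the same thing everywhere. Anything else that affects the channel will be counted as oxygen, however often you replicate. In frozen leaves, similarly, one photosystem's glow enters the other's channel and inflates estimates of energy transfer.

Your radius exceeds the roughly 300 µm that oxygen penetrates. Central cells will stop swimming, settle and dim the dye, mimicking oxygen. A strain difference could therefore just reflect sediment, which well-mixed standards won't reproduce.

Fix the totals first. Locate the dense core in bright field in every frame, confirm that it is immotile, and mark it inferred anoxic. Convert and integrate only the motile shell, then choose your replicate number from the variation in those totals among pilot cultures.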